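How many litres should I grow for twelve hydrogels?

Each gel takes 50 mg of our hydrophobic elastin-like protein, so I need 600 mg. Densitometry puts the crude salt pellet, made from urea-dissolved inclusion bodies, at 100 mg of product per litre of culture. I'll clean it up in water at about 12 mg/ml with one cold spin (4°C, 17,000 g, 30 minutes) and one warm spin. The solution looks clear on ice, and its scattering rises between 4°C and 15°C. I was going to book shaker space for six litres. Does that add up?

Book about nine litres, and plan on cutting the cold spin to 2 minutes. Six litres assumes complete recovery, but your protein starts aggregating at the temperature where you clear it. Most will remain in the supernatant, yet some will pellet however clear it looks, and that share increases with spin time.

Use litres = target ÷ (crude yield per litre × cold recovery × later recovery).

Assuming 65% cold recovery for 30 minutes, you need 600 ÷ 65, or about 9.2 litres, before any later losses. Assuming 80% for a brief spin, you need 7.5 litres, so nine gives you some margin. Both percentages are rough defaults based on a single construct. Firm them up on a small batch:

1. Bring the protein out of urea with the least ammonium sulfate that works (try 0.4 M), drain well, and add roughly 7.5 ml of cold water per gram of pellet.
2. Confirm the beginning and end of aggregation by DLS at that concentration, every 2°C from 0°C. Don't take the absolute sizes literally.
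3. Cold-spin samples for 2, 5, 10, 20 and 30 minutes, noting their final temperatures.
4. Quantify product in the pellets and supernatants on a gel, accounting for dilution and volume. Cold recovery is 1 − (pellet product ÷ total product).
5. Pick the earliest time at which contaminants are cleared.
6. Give that supernatant 30 minutes at room temperature and spin it for 20 minutes at 25°C.
7. Redissolve, check purity and A260/A280, and divide final product by supernatant product to get the later recovery. Then redo the litre calculation.

Don't try to squeeze by on six litres by adding urea. At 4 M it can stop the protein coming down at any practical temperature. If your gels tolerate roughly 60% purity and extra nucleic acid, though, stopping at the salt pellet would leave you substantially more material.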